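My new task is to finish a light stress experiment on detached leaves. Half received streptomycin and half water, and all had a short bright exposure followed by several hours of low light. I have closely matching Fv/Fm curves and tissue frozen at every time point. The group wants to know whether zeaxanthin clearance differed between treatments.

Leaves with identical Fv/Fm can clear zeaxanthin at different speeds when some have had streptomycin. So those curves don't answer my question, and neither does the epoxidase gene being nuclear. The slowing seems indirect, and might stem from interrupted photosystem II repair, though that is unproven.

I need HPLC values for zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V) from each treatment. I'll plot 100 × (Z + 0.5A)/(V + A + Z) through recovery. If both start equally high and the treated leaves lag, their epoxidation is slower.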